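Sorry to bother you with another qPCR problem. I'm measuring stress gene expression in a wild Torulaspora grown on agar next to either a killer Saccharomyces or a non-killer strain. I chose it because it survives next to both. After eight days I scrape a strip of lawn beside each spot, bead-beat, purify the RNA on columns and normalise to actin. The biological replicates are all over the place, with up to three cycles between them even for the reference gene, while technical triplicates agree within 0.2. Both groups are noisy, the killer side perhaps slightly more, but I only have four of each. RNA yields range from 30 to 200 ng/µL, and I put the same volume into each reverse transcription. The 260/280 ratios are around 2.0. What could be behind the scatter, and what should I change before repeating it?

Unequal RNA input is the likeliest cause. Your yields span nearly sevenfold, which alone predicts about 2.7 cycles. Check by plotting actin Cq against log concentration, then look at target minus actin Cq. If those differences are tight, your existing data may be usable.

- Put the same mass into every reverse transcription, say 200 ng, after DNase treatment, and include no-RT controls.
- If scatter remains, check integrity on a gel and 260/230 ratios, and run a cDNA dilution series for inhibition. Old lawns lyse unevenly and agar carries over.
- Scrape a fixed width at a fixed distance, avoiding the spot, and freeze immediately.
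- Validate two more references, such as ALG9 and TAF10, because actin can shift in ageing cells.

Four per group can't establish that the killer side is noisier, so use six if you repeat it. If it stays noisier, look for a raised white band of elongated cells and sample it separately. Surviving lawns can form one beside a killer, though Torulaspora may not.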